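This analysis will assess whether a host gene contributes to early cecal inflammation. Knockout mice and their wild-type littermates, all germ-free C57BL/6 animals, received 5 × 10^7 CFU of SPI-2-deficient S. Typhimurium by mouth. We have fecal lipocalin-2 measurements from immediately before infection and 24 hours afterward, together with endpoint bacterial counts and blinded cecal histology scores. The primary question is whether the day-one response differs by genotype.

The standard analysis reads lower lipocalin-2 at equal colonization as a host effect, which can mislead in streptomycin-treated, specific-pathogen-free mice. Their surviving microbiota can leave a SPI-2 mutant abundant with little early colitis, making ampicillin the better pretreatment for resistant strains. These animals are germ-free, however, so that cause is absent and no antibiotic is needed.

We will therefore analyze as usual. After checking baselines and colonization, we will compare log-transformed day-one lipocalin-2 between genotypes, report the fold difference with its confidence interval, and check agreement with histology.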